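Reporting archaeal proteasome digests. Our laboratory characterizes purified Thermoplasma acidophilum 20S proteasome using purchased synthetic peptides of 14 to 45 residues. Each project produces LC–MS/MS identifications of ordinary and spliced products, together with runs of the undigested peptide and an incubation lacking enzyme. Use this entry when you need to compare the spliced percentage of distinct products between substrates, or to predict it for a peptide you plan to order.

Always report end-containing and internal products separately. Counting possible pairings suggests that longer peptides should give a greater spliced share, but the share tends to fall. End-containing products are about half spliced and internal ones roughly 13%, so short peptides inflate the total.

1. Sample early, at about two hours or sooner if digestion is fast. This limits the re-entry of products into the enzyme.
2. Subtract products found without enzyme, then search the undigested run for faulty precursors, especially deletions. Exclude every product sharing their junctions. A trimmed deletion chain can look spliced and appears only when enzyme is present.
3. Confirm important products with independently synthesized substrate, because an apparent splice may come from one batch's impurities.
4. Label products terminal if they contain the substrate's first or last residue in either partner. Label the rest internal and flag ambiguous cases. This is the central step, since end fragments need only one cut and probably enter splicing more readily.
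5. Record T, the spliced fraction of terminal products, I, the spliced fraction of internal products, and w, the terminal fraction of all unique products. The total is wT + (1 − w)I, so a change in w alone can shift it.
6. Estimate w from a pilot when forecasting. Without measured values, take T = 0.5 and I = 0.13. For example, w = 0.2 predicts about 20%.
7. Base site preferences on internal products, because the ends of a purchased peptide are arbitrary. Favor long substrates, as this can remove about 70% of spliced identifications.
8. Plot w, T and I against length, resampling whole substrates for uncertainty. Expect w to decline while T and I stay fairly level, and use length-specific values otherwise.

The defaults rest on limited evidence from constitutive proteasome and depend on the search pipeline, so replace them with our own values when possible. None of these percentages measures molar yield.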